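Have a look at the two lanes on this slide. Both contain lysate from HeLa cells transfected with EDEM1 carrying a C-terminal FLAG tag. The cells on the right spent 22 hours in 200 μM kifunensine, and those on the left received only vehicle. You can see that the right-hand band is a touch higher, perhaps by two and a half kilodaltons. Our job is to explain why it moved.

Knowing that the drug blocks mannosidases, you might count fifteen extra mannoses at 162 daltons each and feel satisfied. Now count twenty-two amino acids at about 110 daltons each. You get almost the same mass, and that is a perfectly ordinary length for a signal sequence. EDEM1 parts with its signal sequence slowly, so a long treatment might favor the uncleaved form. No measurement of this gap can choose between those stories.

What can help is taking the sugars off. Denature each lysate, treat a portion with PNGase F, and verify that the reaction has finished. Run four lanes together: control, treated, digested control, and digested treated. If N-glycans are the whole story, the last two will line up. Otherwise, their share is approximately the amount by which the gap shrinks.

With overexpressed EDEM1 under long, heavy dosing, a gap can remain, although we know little about milder conditions. If you see one, conclude that mannose retention is an incomplete explanation. Propose delayed signal cleavage, but claim it only after examining the N terminus directly.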